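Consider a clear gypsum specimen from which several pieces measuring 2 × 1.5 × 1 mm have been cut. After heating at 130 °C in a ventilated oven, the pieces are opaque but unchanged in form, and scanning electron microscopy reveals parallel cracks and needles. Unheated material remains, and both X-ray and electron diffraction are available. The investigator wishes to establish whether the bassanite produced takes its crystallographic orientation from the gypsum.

The deciding factor is the size of the crystal when it is heated. At 1–2 mm, expect essentially random bassanite beneath an aligned surface. Water apparently becomes trapped, whatever the ventilation, and causes dissolution and reprecipitation. Surface images thus exaggerate alignment, while bulk diffraction conceals the little that exists. Micrometre grains shed their water and can preserve orientation.

1. Grind unheated gypsum to pass a 35 µm sieve, reserving some whole pieces. Weigh both portions and heat them uncovered for one hour at 130 °C.
2. Reweigh, and calculate the fraction converted as percentage mass loss divided by 15.7. A loss nearing 20.9% signals soluble anhydrite, which quickly returns to bassanite in air. Keep the products under dry nitrogen.
3. Deposit the fines from absolute ethanol on carbon-coated TEM grids. Promptly record diffraction from several grains and positions, staying below roughly 3,000 electrons/Å². Single-crystal spots from a porous grain that was once one crystal support inheritance, known as topotaxy.
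4. Watch for beam damage. Disappearance of weak h0l reflections with odd l marks insoluble anhydrite. Index any new rings, which may come from CaO.
5. Rotate the large pieces through 360° in 5° steps, using Mo-Kα radiation and an area detector, and compute pole figures. Continuous rings and featureless figures indicate a random bulk.
6. Heat another piece for 30 minutes at 100 °C and view it in transmitted light while it is still transparent. Cavities and disordered fibres point to growth from trapped water.
7. Report the cell setting. The product's c-axis should follow gypsum [101] in I2/a or I2/c, equivalent to [100] in C2/c. Proving this for oven heating requires indexing the parent too.

The evidence for this size effect is narrow, and the two techniques sample very different volumes. Locate the unknown crossover by applying one technique to a range of thicknesses, and test humid or sealed conditions separately.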